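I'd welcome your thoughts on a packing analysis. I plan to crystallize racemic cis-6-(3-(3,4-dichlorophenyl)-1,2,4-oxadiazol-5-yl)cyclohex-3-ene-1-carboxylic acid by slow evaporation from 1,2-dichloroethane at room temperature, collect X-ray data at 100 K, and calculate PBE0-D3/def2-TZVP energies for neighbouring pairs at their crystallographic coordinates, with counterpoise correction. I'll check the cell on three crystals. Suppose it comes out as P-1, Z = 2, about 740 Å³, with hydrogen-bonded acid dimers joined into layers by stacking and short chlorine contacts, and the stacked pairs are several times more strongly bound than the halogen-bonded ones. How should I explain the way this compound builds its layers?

Describe the layers as hydrogen-bonded acid dimers assembled mainly by stacking, with chlorine contacts providing weaker, directional support. The pair energies justify that ranking, since a short contact need not be a strong one.

Could trapped dichloroethane be shaping the packing? Your cell leaves no room for it. With Z = 2, each C15H12Cl2N2O3 molecule has 370 Å³, or about 17 Å³ per non-hydrogen atom, giving a normal density of about 1.52 g/cm³. One solvent molecule would need roughly another 100 Å³. The layers in this crystal form are therefore built from the compound's own interactions.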